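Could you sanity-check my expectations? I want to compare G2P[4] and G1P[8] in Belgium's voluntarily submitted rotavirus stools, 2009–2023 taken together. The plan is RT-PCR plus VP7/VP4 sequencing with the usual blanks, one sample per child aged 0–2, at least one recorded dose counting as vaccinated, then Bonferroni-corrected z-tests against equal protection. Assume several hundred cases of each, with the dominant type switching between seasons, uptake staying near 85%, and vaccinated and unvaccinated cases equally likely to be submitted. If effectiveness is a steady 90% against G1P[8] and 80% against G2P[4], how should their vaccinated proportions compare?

Among cases, the odds of being vaccinated equal the population odds multiplied by one minus effectiveness. At 85% uptake the population odds are about 5.7, giving case odds of 0.57 for G1P[8] and 1.13 for G2P[4].

Pooling seasons could mislead if one genotype dominated when coverage was low and the other when it was high. But coverage would have to differ substantially, roughly 85% versus 92%, to mimic or cancel a twofold odds ratio. With steady uptake and effectiveness, switching dominance changes how many cases each season contributes without changing either expected proportion. Voluntary submission is likewise harmless under your assumption that it is independent of vaccination.

A more specific concern is that Rotarix, widely used in Belgium, is itself a live G1P[8] virus. Recently dosed infants with diarrhoea from another cause can shed it and be counted as vaccinated G1P[8] cases, and blanks would not reveal this. Vaccine virus would need to make up roughly a quarter of your G1P[8] samples to erase the gap, although less would narrow it. Your VP7 and VP4 sequences can distinguish it from wild-type virus, so compare them with the vaccine references and exclude matches before counting.

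For wild-type infections, expect about 53% of G2P[4] cases and 36% of G1P[8] cases to be vaccinated, a gap of about 17 percentage points and an odds ratio of 2. With 300 cases of each, the standard error of the difference is roughly 4 points and z is about 4.2, which should survive a modest Bonferroni correction. Your comparison should therefore detect the weaker protection against G2P[4], and a vaccinated majority among those cases is entirely consistent with 80% effectiveness.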